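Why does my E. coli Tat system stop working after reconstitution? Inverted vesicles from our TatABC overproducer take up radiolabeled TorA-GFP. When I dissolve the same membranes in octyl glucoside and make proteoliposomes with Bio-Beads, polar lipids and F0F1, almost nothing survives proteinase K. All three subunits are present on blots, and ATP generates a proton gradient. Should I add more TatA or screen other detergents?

Tat transport in E. coli also needs MPIase, a glycolipid that reconstitution recovers poorly and your Tat blots cannot reveal. Extra TatA helps only slightly, and octyl glucoside is compatible with activity.

Get purified E. coli MPIase and incorporate it into phospholipid liposomes together with dioleoylglycerol, both at 25% relative to phospholipid. Add one part to four parts of your proteoliposomes, measured as phospholipid, for roughly 5% each. Put the mixture through freezing, thawing and sonication three times and extrude it through a 0.4 µm filter.

Now rerun your assay, taking protected TorA-GFP over input with loading accounted for. Look at precursor size too, because imported protein may keep its signal. Folded GFP resists proteolysis, so count only bands that vanish when detergent accompanies the protease. Protection should also require TatABC, F0F1, the twin arginines and a proton motive force.

Hope for about the activity of your inverted vesicles. The evidence is narrow and 5% is not an established optimum, so include dioleoylglycerol-only donors and titrate if needed.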